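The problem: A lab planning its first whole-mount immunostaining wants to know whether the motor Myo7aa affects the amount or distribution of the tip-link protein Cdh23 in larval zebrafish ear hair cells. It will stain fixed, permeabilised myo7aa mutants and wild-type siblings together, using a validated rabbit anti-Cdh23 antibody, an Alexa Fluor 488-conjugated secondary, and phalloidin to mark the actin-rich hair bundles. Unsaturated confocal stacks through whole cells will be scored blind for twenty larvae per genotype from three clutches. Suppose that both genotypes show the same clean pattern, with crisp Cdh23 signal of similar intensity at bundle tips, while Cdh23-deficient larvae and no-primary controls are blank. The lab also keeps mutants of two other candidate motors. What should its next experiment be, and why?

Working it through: The tempting move is to cross off Myo7aa and stain the other two mutants, so let's see whether the result earns that. Could the tip signal be spurious? Blank Cdh23-deficient and no-primary controls make that very unlikely. Clipping or biased scoring won't explain the similarity either, given unsaturated stacks and blind scoring across three clutches. I believe that Cdh23 reaches the tips in these mutants.

But think about where that protein has been. It is made in the endoplasmic reticulum, crosses the Golgi, travels in vesicles to the apical surface and only then climbs the bundle. At the tips it is concentrated into tiny spots, whereas on the way it is spread through a much larger volume. A motor defect could leave a backlog in the cell body while still delivering enough to fill a limited number of tip sites. The lab asked about amount and distribution, so that pool matters, yet the clean pattern described shows no sign of it even in wild type.

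Where might it have gone? Perhaps the antibody never reached it. Phalloidin is too small to vouch for antibody access, although staining inside the enclosed ear suggests reasonable permeabilisation. Detection looks the likelier limit. A directly labelled secondary gives modest amplification, and settings that keep bright tips unsaturated can leave diffuse protein indistinguishable from background. Imaging through the whole cell doesn't recover it, and blank controls establish specificity without establishing sensitivity. A severalfold difference inside the cells could therefore look like two equally dark cell bodies.

That pool might really be tiny and unchanged, so a missed effect is only a risk. Still, staining the other motors this way would carry the same blind spot, and double mutants would pursue redundancy before the negative result was secure.

I'm fairly sure the best next experiment is to repeat the myo7aa and sibling comparison with tyramide amplification, imaging for cell-body signal even if the tips saturate. Cdh23-deficient larvae should go through the same amplification, since it raises background too. The other motors can wait until the lab has looked for Cdh23 on its way to the bundle.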